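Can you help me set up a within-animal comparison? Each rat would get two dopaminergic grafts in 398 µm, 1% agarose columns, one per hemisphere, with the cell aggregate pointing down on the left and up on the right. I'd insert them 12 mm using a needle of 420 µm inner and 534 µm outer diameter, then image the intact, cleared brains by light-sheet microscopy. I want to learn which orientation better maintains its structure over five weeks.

Use a sheathed needle on both sides. These grafts are occasionally compressed when delivered into rat brain with the tip open, leaving compacted aggregates and wavy axons despite careful release. With a sheath, their cell body and axon zones stay distinct and look uncompacted. That comes from a modest amount of qualitative tissue imaging, without a direct test of one technique against the other.

Pairing won't cancel the problem, because each hemisphere gets its own insertion and damage on one side would look like an orientation effect. Imaging intact brains avoids cutting artifacts, but this damage precedes fixation.

1. Seal one end of 2 cm of Isoplast 2510 tubing (559 µm inner, 686 µm outer diameter) using an electric bag sealer.
2. Leave 0.5 mm of seal and vent it with three cuts parallel to the tube.
3. Load the graft, sheathe the needle and mount it on the stereotactic syringe.
4. Open the dura, descend, fix the needle and pull the sheath upward to split it.
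5. Retract needle and sheath with the plunger held by a stationary arm.

Prepare two sheaths per rat and follow this sequence for both orientations.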